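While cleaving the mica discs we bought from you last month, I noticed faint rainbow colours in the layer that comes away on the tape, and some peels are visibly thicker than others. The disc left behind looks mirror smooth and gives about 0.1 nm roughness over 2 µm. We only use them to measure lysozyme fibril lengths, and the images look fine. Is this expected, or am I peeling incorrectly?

Yes, this is expected, and you are peeling correctly. The colours come from interference between light reflected from the two faces of the thin peel, as in a soap film. Thickness varies because mica can split along any of its many equivalent layers.

What matters is the surface left behind, and 0.1 nm roughness over 2 µm is excellent for measuring fibril lengths. Carry on cleaving just before you deposit the sample. It is worth glancing at the tape for a complete circle, and peeling again if only part came away or a loose flake remains on the disc.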